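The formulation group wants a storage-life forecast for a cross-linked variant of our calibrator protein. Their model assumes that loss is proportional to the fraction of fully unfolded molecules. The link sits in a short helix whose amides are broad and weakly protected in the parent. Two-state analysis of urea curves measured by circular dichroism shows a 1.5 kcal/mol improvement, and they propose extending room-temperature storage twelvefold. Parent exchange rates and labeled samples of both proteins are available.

Weak protection places the linked helix outside the slow-exchanging core, so the ellipticity gain may be mostly local. Our forecast will provisionally assume little change in full unfolding, with twelvefold as a likely best case. We will measure both proteins' slowest amides to about 5%, sampling identically from a quarter to three parental half-lives, plus late points. Under EX2 conditions, k_parent/k_variant will supply the model's multiplier. Evidence for such discrepancies is limited, and local stabilization may itself delay aggregation, so direct storage tests will decide the final dating.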